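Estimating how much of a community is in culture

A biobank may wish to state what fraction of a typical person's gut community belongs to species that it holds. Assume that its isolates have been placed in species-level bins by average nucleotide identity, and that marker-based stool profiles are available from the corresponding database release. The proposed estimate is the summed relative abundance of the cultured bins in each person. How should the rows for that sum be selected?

Selecting by existing names can omit or miscredit rows, because a profiler can consistently report one bin's genomes as another bin. How often is unknown.

Simulate reads from several randomly chosen members of each bin and from every unassigned genome. Profile each separately under the stool pipeline's exact configuration. As a working rule of unproven benefit, adopt unanimous replacement labels, resolve mixed bins member by member, and give unassigned genomes any label returned. Sum abundance over the resulting profiler labels, counting each row only once.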